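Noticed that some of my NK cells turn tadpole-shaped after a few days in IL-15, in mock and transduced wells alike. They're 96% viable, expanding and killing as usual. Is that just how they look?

Yes, that's a normal look for NK cells in IL-15. Activated NK cells polarise as they crawl, with a broad leading edge and a narrow trailing tail called a uropod, which gives the tadpole shape. Seeing it in the mock wells too means there's no reason to blame the vector, and with 96% viability, good expansion and normal killing, I wouldn't change anything.

You'll usually see a mixture of round and elongated cells, because individual cells switch between the two as they stop and start moving. The proportion varies with donor, density and time since feeding. They also tend to become larger and more granular with activation, and often gather in loose clusters. If you'd like to see it for yourself, photograph the same field every 20 to 30 seconds for five minutes while the plate is warm, and you should catch the tadpoles moving blunt end first.

A few things are useful to know as you carry on:

- They tend to round up when cooled or pipetted, so compare wells straight out of the incubator. A plate that has been sitting in the hood can look quite different.
- Crawling cells can cling lightly to the plastic, especially if it was coated with RetroNectin. Pipette gently over the bottom when harvesting and check the well afterwards so that you don't leave cells behind.
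- Automated counters can miss irregular cells or count a cluster as one. Mix well, and check against a haemocytometer if a count looks unexpectedly low.
- Activated cells sit higher on forward and side scatter, so make sure that a gate drawn on resting lymphocytes isn't cutting off your blasts.

Keep feeding and splitting on your usual schedule, and go by counts, viability and killing when judging the culture. It's worth saving a picture of these wells, labelled with the day and IL-15 dose, as a reference for what healthy cells look like when you start the next donor.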